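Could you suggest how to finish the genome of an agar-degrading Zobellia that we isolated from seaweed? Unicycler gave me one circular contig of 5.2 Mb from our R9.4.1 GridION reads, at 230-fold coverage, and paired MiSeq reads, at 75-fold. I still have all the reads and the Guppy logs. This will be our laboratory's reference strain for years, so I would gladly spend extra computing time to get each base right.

Look up the basecalling model in those logs, select the corresponding medaka model, and polish your contig once with the nanopore reads. Feed the result straight to NextPolish with the MiSeq reads, with no Racon in between. One round is often enough, but since you have the time, do four.

Be prepared for the genome to get much worse halfway through. A Unicycler contig with some tens of errors can come out of medaka with a couple of thousand, which persuades many people to use short reads only. Yet most of the new errors are wrong homopolymer lengths, and MiSeq reads fix those easily. The original errors are more stubborn, apparently because many sit in repeats where only long reads can be placed confidently. Accepting the temporary damage should leave you with a handful of errors instead of several dozen.

I cannot promise that margin in Zobellia. Keep a copy polished with NextPolish alone, find where the two finished sequences differ, and view both kinds of reads there, particularly in repeats, homopolymers and dips in MiSeq depth.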